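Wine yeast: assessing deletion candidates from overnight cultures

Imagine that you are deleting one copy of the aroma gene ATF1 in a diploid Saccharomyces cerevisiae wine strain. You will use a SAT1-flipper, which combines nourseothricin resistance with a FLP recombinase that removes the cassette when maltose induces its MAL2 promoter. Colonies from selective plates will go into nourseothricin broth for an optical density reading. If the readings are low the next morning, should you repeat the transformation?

Do not start again on that evidence alone. In the laboratory strain W303, correct clones with this cassette at SEF1 grow on nourseothricin agar but poorly in nourseothricin broth. A wine strain altered at ATF1 might or might not behave alike. If it does, repeating the transformation would only produce more good clones that look bad.

**Secure the candidates.** Return to the original colonies and restreak them on YPD (yeast extract, peptone, dextrose) agar with 10 or 75 µg/mL nourseothricin. Include the untransformed wine strain, and use a dose that stops it. Identify correct integrants by PCR. This step matters most, because it separates wrong clones from correct ones that struggle in liquid.

**Test the broth.** Give a verified clone and the parent the same starting density in YPD containing 0, 10 and 75 µg/mL drug, and streak each on equivalent agar. Take optical densities the next day. Score the agar after two to three days.

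**Choose the medium.** Use any broth in which the clone grows well and the parent is stopped. If only agar supports good growth under selection, carry the clone on plates. When you need more material, start by trying cells scraped from selective patches.

**If liquid is essential.** Dilute a drug-free culture of the clone and spread equal volumes on YPD with and without nourseothricin. Comparable counts allow short drug-free cultures, whereas a large shortfall on drug means staying on plates. PCR with primers flanking the cassette, run on single colonies from the drug-free plate, lets you look for excision. Remember that the intact ATF1 copy can also give a product.

Repeat the transformation only if PCR finds no correct integrant. Otherwise, continue with the verified clones you have.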